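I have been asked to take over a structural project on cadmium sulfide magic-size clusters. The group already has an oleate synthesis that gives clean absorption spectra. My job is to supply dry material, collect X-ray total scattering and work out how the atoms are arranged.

First I must switch to phenylacetic acid when making the cadmium precursor. With oleate, cleanup itself may generate regular quantum dots, exaggerating the size and order I infer. Phenylacetate clusters seem sturdier, though not everyone finds this, so I'll compare spectra across the workup, watching for shifts or new redder absorption.

I also need controlled temperatures from drying through storage to measurement. Even solids change isomer, toward 311 nm at 15 °C and toward 322 nm at 50 °C. I'll dry fast, measure straight away and confirm the peak afterward.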